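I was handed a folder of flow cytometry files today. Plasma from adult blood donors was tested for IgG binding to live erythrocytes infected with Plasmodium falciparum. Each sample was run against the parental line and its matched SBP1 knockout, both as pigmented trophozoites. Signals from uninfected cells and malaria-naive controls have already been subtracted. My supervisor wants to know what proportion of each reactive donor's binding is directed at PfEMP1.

Can I treat the comparison line as lacking surface PfEMP1? I would hesitate with a var promoter knock-down, which appears to keep enough to roughly double the apparent binding to other antigens. Such cells would need mild trypsin first.

These files come from an SBP1 knockout, though, so PfEMP1 is not delivered to the surface and ordinary subtraction is right. For each donor, I will calculate (parental − knockout)/parental and report that as the estimated PfEMP1 share, with the rest assigned to other antigens collectively. The existing files are all I need.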